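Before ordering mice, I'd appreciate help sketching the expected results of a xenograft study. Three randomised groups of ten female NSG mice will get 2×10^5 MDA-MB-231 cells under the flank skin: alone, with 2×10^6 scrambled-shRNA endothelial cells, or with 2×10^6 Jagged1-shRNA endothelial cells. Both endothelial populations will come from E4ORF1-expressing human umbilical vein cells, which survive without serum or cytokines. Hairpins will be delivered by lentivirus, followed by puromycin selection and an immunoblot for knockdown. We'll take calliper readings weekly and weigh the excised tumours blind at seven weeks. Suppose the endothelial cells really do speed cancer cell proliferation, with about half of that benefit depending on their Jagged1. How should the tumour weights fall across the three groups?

My first question is whether the endothelial cells could add appreciable weight themselves. At roughly 2 to 4 nanograms each, two million weigh 4 to 8 mg, against tumours probably weighing hundreds of milligrams. They would need full survival and about four or five doublings to contribute 100 mg. E4ORF1 supports survival without ordinarily making these cells tumorigenic, so I consider that unlikely.

Could they disappear too early to matter? They will certainly become outnumbered, since roughly 0.4 mg of cancer cells needs about ten doublings, one every five days, to reach 400 mg. But an early advantage carries forward, and just one extra doubling gives twice the mass. Slower growth in large tumours could narrow the gaps, although erasing them would require all groups to approach a plateau, which seems unlikely from this small inoculum.

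I therefore expect the scrambled-shRNA group to be heaviest, the Jagged1-knockdown group intermediate, and cancer cells alone lightest. As a rough illustration, if cancer cells alone give 400 mg and scrambled endothelium gives 800 mg, effective knockdown should give about 600 mg, or 570 mg if it halves the gain in growth rate. Incomplete knockdown would move that group closer to the scrambled control.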